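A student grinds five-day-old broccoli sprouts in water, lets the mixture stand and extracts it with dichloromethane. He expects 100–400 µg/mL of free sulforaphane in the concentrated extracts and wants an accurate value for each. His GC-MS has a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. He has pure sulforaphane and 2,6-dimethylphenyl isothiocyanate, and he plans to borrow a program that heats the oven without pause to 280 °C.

**1. Which setting should he decide first, and how should he set up the instrument?**

The oven comes first. Sulforaphane tolerates brief heating, but over minutes in a hot column it can break down into 3-butenyl isothiocyanate (3-BITC). Turning down the inlet and transfer line leaves that exposure unchanged.

Using helium at 1.5 mL/min, he should start with 1 minute at 60 °C, heat at 10 °C/min to 150 °C and remain there for 14 minutes. Sulforaphane must elute entirely on this plateau, which he should prolong if needed. The run ends with a 20 °C/min rise to 280 °C and 10 minutes there.

The inlet belongs at 225 °C with a 20:1 split, where loss is under 1%. Splitless injection at 250 °C would destroy over half. A transfer line at 250–290 °C does no detectable harm.

**2. If his pure standard shows almost no 3-BITC at its usual retention time, has the sulforaphane survived?**

It may not have. That sharp, early peak reflects only inlet breakdown, which a higher split or cooler inlet reduces. Molecules formed inside the column start from many positions and arrive as a broad hump just before sulforaphane. He must acquire in full scan and examine the complete m/z 113 trace. Any hump or raised baseline with the 3-BITC spectrum means he should lower the elution temperature. Only after it disappears can he use the peak areas, aiming below 1%:

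Degradation (%) = 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)]

**3. How does he obtain concentrations, and what limits apply?**

He adds 2,6-dimethylphenyl isothiocyanate equally to samples and to standards spanning his range, then calibrates on area ratios. Below about 25 µg/mL he needs LC-MS/MS. Neither protein-bound sulforaphane nor unhydrolyzed glucoraphanin is counted. Support for these settings is limited, and the borrowed ramp might lose little on his column. He can find out by comparing its hump and area ratio with those from the 150 °C program.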